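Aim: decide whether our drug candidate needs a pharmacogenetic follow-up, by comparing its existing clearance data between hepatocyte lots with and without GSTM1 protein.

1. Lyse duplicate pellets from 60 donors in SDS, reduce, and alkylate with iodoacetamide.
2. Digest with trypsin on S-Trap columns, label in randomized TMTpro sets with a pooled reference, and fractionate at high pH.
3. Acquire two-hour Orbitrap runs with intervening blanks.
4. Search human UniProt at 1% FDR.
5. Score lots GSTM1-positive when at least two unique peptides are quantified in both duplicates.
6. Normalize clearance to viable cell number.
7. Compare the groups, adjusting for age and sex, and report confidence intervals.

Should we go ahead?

The comparison depends on correctly identifying lots that lack GSTM1, so I want to follow such a lot through the workflow. Homozygous deletion is common, affecting roughly half of people in many populations. Sixty donors should therefore supply both groups, and nearly every randomized TMTpro set will contain a mixture.

Sensitivity seems unlikely to be limiting, because GSTM1 is abundant in expressing liver and should digest well on S-Traps. Its similarity to other mu-class transferases could confuse identification, but properly unique peptides largely address that. The blanks cover carryover between runs.

What troubles me is what happens within a run. TMT is built to compare amounts of proteins present in all samples, whereas this protein is truly absent from many. Peptides are identified from the combined sample, so expressing donors and the pooled reference supply the identification for the whole set. A null donor's channel can then pick up reporter signal from co-isolated peptides and isotopic impurities in other labels. The software will often report that background as a quantified value.

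Requiring two peptides in both duplicates doesn't protect against this, because the interference recurs systematically. Fractionation reduces it without eliminating it, and blanks cannot reveal it. Reporter ratios might still form high and low clusters, but step 5 ignores magnitude. Many null lots could thus be scored positive, leaving a tiny negative group and diluting any real clearance difference. You might then wrongly drop the follow-up.

I would go ahead after one change: replace step 5 with a GSTM1 copy-number PCR assay on each lot, defining negatives by homozygous deletion and keeping the TMT intensities as supporting evidence of expression. I am highly confident that the current rule risks substantial misclassification, although its extent depends on acquisition settings.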